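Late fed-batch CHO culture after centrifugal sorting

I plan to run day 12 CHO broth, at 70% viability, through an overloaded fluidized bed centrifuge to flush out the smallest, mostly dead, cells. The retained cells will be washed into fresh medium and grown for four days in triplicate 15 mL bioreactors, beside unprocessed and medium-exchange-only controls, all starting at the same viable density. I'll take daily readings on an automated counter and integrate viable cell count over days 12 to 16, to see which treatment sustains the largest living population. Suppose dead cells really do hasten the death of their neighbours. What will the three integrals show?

The quantity being followed is the number of living cells. In the centrifuge, some small live cells will leave with the dead ones, but resetting all cultures to the same viable density removes that loss from the comparison. Washing removes spent medium and soluble products of dead cells, which the exchange-only control also loses. The main remaining difference is that this control carries about three dead cells for every seven living ones, while the sorted culture carries far fewer.

Size selection could matter at the counting step, because retained cells may be larger and fresh medium may alter their volume. A 5% change in diameter would shift biomass per cell by about 16%. However, a live cell still counts once, and the question concerns population size. Distorting that number would require many live cells to fall outside the counter's size limits, which is unlikely with ordinary CHO settings. Recorded diameters would allow a separate biomass comparison.

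During culture, cells that die leave the viable count whether they remain intact or disintegrate. New deaths will gradually restore the harmful material in the sorted vessels, but that should narrow their advantage without erasing the cell-days already gained.

The sorted cultures should therefore give the largest integral, with exchange-only most likely second and unprocessed broth lowest. The gaps will be proportionally smaller than those in the day 16 counts, because all curves begin together. Sorted minus exchange-only estimates the benefit of sorting out dead cells, while exchange-only minus unprocessed estimates the benefit of fresh medium.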